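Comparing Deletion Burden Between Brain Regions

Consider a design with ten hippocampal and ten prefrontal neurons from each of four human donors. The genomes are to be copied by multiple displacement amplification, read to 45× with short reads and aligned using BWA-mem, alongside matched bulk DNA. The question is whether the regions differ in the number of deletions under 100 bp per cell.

A rate comparison needs a measure of sensitivity. The conventional filter, inherited from point mutation calling, links each candidate to a heterozygous SNP and rejects it if any read from that haplotype looks like reference. Expect it to miss about 30% of phaseable germline deletions. The corresponding somatic figure remains undetermined.

In several neurons from each region, measure recovery of bulk-confirmed, phaseable deletions with no conflicting reads, then with one reference-looking read permitted. Permit no deletion support on the other haplotype. Misses typically fall by half, while false discoveries rise. To keep noisy cells from inflating a region's count, choose for every neuron the lowest read support giving an estimated false discovery rate below 10%.

Why should a true deletion have conflicting reads? The cause has not been pinned down. Deletion reads might be mismapped or wrongly clipped, or reference reads might acquire the wrong SNP allele through template switching or base errors. The procedure works in either case.

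Unless the strict filter proves nearly lossless in these cells, compare the regions using the one-read allowance, once its gain is confirmed, with cell-specific error control.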